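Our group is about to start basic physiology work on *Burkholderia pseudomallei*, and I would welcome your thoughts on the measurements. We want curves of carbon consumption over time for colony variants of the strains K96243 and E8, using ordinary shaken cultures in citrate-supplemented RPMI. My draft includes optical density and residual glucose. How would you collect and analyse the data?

Add gluconate to your measurements. In such cultures it piles up outside the cells as glucose falls, reaching between about three tenths and nine tenths of what you supplied. Your draft would count all of that as consumed while it is still in the flask. This includes K96243, whose genome has no glucose dehydrogenase annotated.

Take a sample at inoculation, several during the first day and more out to 60 hours, carrying on after the glucose is exhausted. Read both compounds from proton NMR spectra of the supernatants. Add the two molar concentrations at each time, and subtract that figure from its starting value to obtain net consumption.

Do this for every variant, since near-identical glucose profiles can accompany quite different gluconate peaks. Use your growth readings to confirm that biomass is reasonable for the carbon removed, remembering citrate and amino acids.

Gluconate eventually disappears, and glucose alone then gives the right overall amount. You want the course of consumption along the way, so build your curves from the two-compound total.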